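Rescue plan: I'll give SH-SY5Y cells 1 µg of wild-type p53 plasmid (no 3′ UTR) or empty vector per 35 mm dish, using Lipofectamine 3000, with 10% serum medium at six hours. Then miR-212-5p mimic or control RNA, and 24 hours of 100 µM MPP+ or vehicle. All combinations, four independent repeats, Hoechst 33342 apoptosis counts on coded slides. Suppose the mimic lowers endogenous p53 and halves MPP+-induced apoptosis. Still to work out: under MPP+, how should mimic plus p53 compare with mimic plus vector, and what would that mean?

Because your construct lacks the 3′ UTR, it should escape any repression the mimic exerts through that region. If lowering p53 is how the mimic protects, putting p53 back should restore sensitivity to MPP+.

Plasmid rescue works most cleanly in easily transfected lines such as HEK293, where most cells receive both reagents. SH-SY5Y cells usually take up plasmid less readily than small RNA, and Hoechst counts include everyone. As a rough illustration, if the mimic cuts apoptosis from 30% to 15% and a third of cells express the plasmid, complete reversal in those cells brings the dish to only 20%. That shrinks the effect without changing its direction, and p53 immunostaining would show how much reversal you can expect.

The other concern is that excess p53 could kill cells by itself and resemble a rescue. One microgram is an ordinary dose for this dish, but these cells can respond to p53, so some extra death is plausible. To explain away the rescue, it would have to add about as much apoptosis without MPP+ as with it. Your design already measures that in the vehicle arms, while the control RNA arms show whether p53 adds just as much death when the endogenous protein hasn't been lowered. Toxicity is therefore unlikely to fool you, and you need only reduce the dose if those arms show it is substantial.

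Under MPP+, expect mimic plus p53 to give more apoptosis than mimic plus vector, probably moving partway back toward control RNA plus vector. If p53 is restored and the increase exceeds what the plasmid causes in vehicle, that supports the mimic protecting at least partly by lowering p53, especially if the mimic's advantage over control RNA narrows. Incomplete reversal wouldn't by itself imply a second pathway, and direct targeting of TP53 would need a wild-type versus site-mutant UTR reporter.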